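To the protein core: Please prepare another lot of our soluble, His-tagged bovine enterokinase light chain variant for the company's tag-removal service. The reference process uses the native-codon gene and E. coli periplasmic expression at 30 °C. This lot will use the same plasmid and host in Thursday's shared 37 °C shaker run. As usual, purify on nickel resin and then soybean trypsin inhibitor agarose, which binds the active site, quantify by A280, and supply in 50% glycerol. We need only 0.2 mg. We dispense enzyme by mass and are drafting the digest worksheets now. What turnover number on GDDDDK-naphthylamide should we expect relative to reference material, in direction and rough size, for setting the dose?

The sequence is unchanged, so any difference in turnover must come from the condition of the purified protein. Enterokinase light chain has several disulfides and needs a correctly formed amino terminus to organise its active site. At 37 °C, faster synthesis and less stable folding intermediates make correct periplasmic folding harder. Soluble yield will probably suffer, although a requirement of only 0.2 mg makes that the lesser concern.

The strongest argument for unchanged turnover is the inhibitor column. Nickel resin captures tagged protein regardless of activity, whereas soybean trypsin inhibitor should reject grossly misfolded molecules and most with incorrect amino termini. If every molecule were either fully native or unable to bind, the warmer run would simply deliver less of an equally good enzyme.

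That assumption is too strong for setting a service dose. Binding shows that a molecule can accommodate the inhibitor, but does not show how quickly it completes catalysis. A tightly binding protein can stabilise an imperfect active site, so subtly misfolded forms, including those with incomplete or mispaired disulfides elsewhere, may be retained. A280 would count them at full weight. Warmer expression is more likely to enlarge that population than shrink it, lowering apparent turnover, although the column should limit the loss.

Glycerol and the extinction coefficient are common to both lots and should not bias the comparison. Codon usage is also unchanged, but that does not preserve folding kinetics across temperatures. Because dispensing is by mass, any deficit would pass straight into customers' digests.

Expect lower turnover, roughly half the reference value, and draft the worksheets at twice the usual enzyme mass. This is an unproven folding risk: I am moderately confident of the direction and less sure of the size. Before release, measure this lot beside reference material on GDDDDK-naphthylamide and correct the dose by the measured ratio.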